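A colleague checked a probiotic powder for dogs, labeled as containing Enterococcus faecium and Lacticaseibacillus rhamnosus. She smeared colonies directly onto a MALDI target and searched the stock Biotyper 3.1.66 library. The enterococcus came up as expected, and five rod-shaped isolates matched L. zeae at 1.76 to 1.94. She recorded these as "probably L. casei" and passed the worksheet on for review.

Most people would reach for L. casei first, as she did. It is the closest relative of L. zeae and has just one reference spectrum, while L. rhamnosus has thirteen and seems unlikely to be missed. However, having many entries does not ensure that a species matches them. With direct smears of probiotic isolates on this library, L. zeae at 1.7 to 2.0 most likely means L. rhamnosus.

She should respot the five with 70% formic acid, which may improve the spectra, and make her first PCR an L. rhamnosus assay known to exclude L. zeae and L. casei. It needs L. rhamnosus as the positive control, with L. zeae, L. casei and L. paracasei as negatives. Positives need an independent assay before the worksheet is changed. If amplifiable DNA tests negative, she should try L. casei and L. paracasei assays, then housekeeping gene sequencing.

The label supports L. rhamnosus too. Still, the evidence for this pattern comes from one laboratory, and veterinary strains may differ, so the isolates stay unresolved until confirmed.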